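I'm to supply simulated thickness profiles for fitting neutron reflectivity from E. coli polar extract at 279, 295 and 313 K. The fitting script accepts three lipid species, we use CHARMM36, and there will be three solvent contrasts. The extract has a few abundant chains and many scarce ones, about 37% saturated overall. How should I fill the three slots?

Whatever I choose will be more homogeneous than the sample. Similar neighbours nest together easily, so a simplified material can be more ordered even when every ingredient is authentic.

Here the scarce chains probably keep the tails from lining up. Without them my cold profile could be too thick, and the fit might absorb that error into roughness or hydration.

I won't just take the top native species, then, since they can over-order the bilayer at low temperature. Non-native oleoyl can compensate, as its Δ9 bend is more central than that of 18:1 Δ11. Saturation must be preserved too, which means one slot gets no saturated chain. I'll begin with 72% POPE, 23% PG carrying two cy17:0 cis-9,10 tails, and 5% cardiolipin carrying oleoyl, cy17:0 and two palmitoyls, then adjust to our analysis.

The approach has a mixed record across labs. Before handing over profiles, I'll compare thickness, area and trans fraction with a full-composition bilayer at all three temperatures, running microsecond replicates at 279 K.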